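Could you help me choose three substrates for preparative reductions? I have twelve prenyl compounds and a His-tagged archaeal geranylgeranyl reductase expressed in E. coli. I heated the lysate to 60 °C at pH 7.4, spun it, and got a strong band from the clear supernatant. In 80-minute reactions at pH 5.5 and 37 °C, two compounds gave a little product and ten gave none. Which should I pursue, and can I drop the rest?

Don't drop any yet. This reductase can survive heating at neutral pH and then largely precipitate at pH 5.5, making accepted substrates look inactive. Your gel preceded acidification, so it cannot show that loss. The evidence is limited and the cause unknown, but you can check directly.

Repeat the screen with unheated, affinity-purified enzyme.

1. Lyse fresh cells in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF for an hour at 37 °C, then clarify.
2. Bind to cobalt resin and wash with neutral buffer.
3. Elute at pH 7.4 in 10 mM phosphate, 50 mM NaCl and 25 mM EDTA. Acidic elution lowers recovery.
4. Hold an aliquot of each preparation under assay conditions for 80 minutes, centrifuge, and compare supernatant and pellet by SDS-PAGE. Confirm turnover of a known substrate.
5. Acidify the rest only when assembling reactions, using 30 µM enzyme, 100 mM succinate pH 5.5, 200 µM FAD and 500 µM substrate. Start with 65 mM fresh dithionite and verify the final pH.

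Choose your three from that screen.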